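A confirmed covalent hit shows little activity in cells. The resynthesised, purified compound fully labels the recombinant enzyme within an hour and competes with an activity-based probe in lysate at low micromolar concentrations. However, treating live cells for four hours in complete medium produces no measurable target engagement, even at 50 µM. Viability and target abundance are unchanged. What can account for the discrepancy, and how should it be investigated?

The likeliest explanation is that too little intact compound reaches the target, through consumption by glutathione, binding or degradation in serum, or poor permeability and efflux. Lysate dilutes glutathione and competing substrates, which flatters potency.

First repeat the treatment for one hour in serum-free medium, with a cell-active positive control if available. Restored engagement implicates serum. In parallel, measure the half-life by LC-MS in complete medium and in 5 mM glutathione. Rapid loss to glutathione calls for a less reactive warhead.

If the compound is stable, measure it in washed cells, with and without an efflux inhibitor. Low levels favour reducing polarity or masking acids. Adequate levels suggest substrate competition or adduct reversal during work-up, testable by adding substrate to lysate or probing intact cells, respectively.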